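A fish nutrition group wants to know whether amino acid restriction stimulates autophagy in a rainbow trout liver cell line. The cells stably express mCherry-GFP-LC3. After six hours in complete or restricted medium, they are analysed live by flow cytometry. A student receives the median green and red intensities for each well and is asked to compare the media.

**Why might green divided by red miss a response?** Acid quenches GFP, but mCherry can be degraded nearly as quickly, so division cancels their shared decline.

**What should the student calculate?** For each colour, find restricted/complete intensity, divide by the same quantity from identically treated cells expressing mCherry-GFP without LC3, and subtract the result from one. Green scores autolysosome formation, and red scores degradation.

**Must trout cells behave this way?** No, findings vary among laboratories. Check that both signals fall during a starvation time course and that bafilomycin A1 largely prevents both losses.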